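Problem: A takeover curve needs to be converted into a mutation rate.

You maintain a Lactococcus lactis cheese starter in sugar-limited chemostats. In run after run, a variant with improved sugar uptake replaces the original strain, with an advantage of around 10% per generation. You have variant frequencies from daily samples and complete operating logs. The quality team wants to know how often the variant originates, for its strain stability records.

Such curves arise as cells pass through start-up, divide asynchronously and compete for sugar. Wright–Fisher fitting ignores these features. At your selection strength, it gets fitness right but exaggerates the rate roughly three- to fivefold, with misleading intervals, however well the curve and effective population size match.

Fit a stochastic chemostat model covering nutrient-limited growth, washout and mutation from inoculation onward. Alternatively, simulate that model at known rates, fit Wright–Fisher to the output, and divide your real estimate by the fitted-to-true ratio. Measure this ratio yourself, because few conditions have been checked.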